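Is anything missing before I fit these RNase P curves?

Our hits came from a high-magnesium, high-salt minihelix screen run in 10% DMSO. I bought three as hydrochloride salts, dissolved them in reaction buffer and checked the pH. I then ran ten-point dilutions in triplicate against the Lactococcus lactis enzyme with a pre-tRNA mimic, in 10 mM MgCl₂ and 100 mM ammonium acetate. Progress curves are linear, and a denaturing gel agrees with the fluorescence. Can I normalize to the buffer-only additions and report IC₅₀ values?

Yes, you can. The usual concern with this change of assay is DMSO coming along with the compounds, because an amount that RNase P tolerates on a minihelix at high ionic strength can strongly inhibit it on a more native substrate with fewer ions. Your stocks were made in reaction buffer, so these wells contain no cosolvent. Your control already gives the solvent-free rate, and there is no reason to titrate DMSO or reformulate anything.

Subtract the no-enzyme slope from each initial rate, then divide by the corrected rate of the enzyme wells that received only buffer. Fit the fractional activity to 1 / (1 + ([I]/IC₅₀)^h), where [I] is inhibitor concentration and h is the Hill slope. Let the plateaus vary if the data justify it. Check that your doses bracket the midpoint, and report confidence intervals together with the buffer and the enzyme and substrate concentrations.

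The values need not match those from the screen, since potency depends on assay conditions. Any later claim about mechanism will need binding experiments, including a check for binding to the substrate RNA, but you can fit these curves now.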